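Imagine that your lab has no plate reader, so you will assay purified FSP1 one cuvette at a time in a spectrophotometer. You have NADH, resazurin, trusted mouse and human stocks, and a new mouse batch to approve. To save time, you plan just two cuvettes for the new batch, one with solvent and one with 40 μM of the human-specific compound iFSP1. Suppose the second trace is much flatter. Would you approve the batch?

That flatter trace is what you should expect from good mouse enzyme. With NADH and resazurin, iFSP1 inhibits purified FSP1 from both species. Half inhibition takes roughly 0.3 μM for human and 13 μM for mouse, and your dose is well above both. Moving the reaction into a cuvette leaves the chemistry the same, so those two traces give you no grounds for rejection.

Spend the extra cuvettes on a dilution series for each trusted stock. Give every sample the same 10 minutes with inhibitor or DMSO, staggering the starts because you can read only one at a time. Add NADH, wait for a level signal at 340 nm, and mix in resazurin. Divide each initial slope by its DMSO slope, then fit against log dose over three independent runs.

Now you know what each species looks like on your instrument. Put the new batch through the same procedure at the mouse stock's concentration. You should see its points settle along the mouse curve, and when they do, approve it.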